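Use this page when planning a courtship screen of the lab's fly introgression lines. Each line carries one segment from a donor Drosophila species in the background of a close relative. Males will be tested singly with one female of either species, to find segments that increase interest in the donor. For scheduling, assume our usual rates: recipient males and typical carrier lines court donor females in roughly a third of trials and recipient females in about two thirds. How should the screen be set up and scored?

Use donor and recipient females as planned. Pure-species targets can hide a shift when males reject donor females whether or not their preference has moved, as happens in hybrids with a simulans X and one piece of the melanogaster X. That is when F1 females are worth trying. Our males already court donor females about a third of the time, so the score has room to move in either direction.

1. Rear virgin females from one donor strain and one recipient strain, and match their ages. Keeping the targets constant prevents differences among females from being mistaken for differences among lines.

2. Test each line with both female types on the same days, alongside segment-free males. Courtship varies between sessions, and this spreads that variation over both targets.

3. Use each male once, with a fixed observation period and coded line labels. This keeps trials independent and stops expectations from influencing the scorer.

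4. For each line, calculate the fraction courting donor females and the fraction courting recipient females, and compare them. A line that courts everything less may just be inactive, so reduced courtship of recipient females alone does not show a changed preference.

5. Test whether the contrast between targets differs from that in segment-free males, using the line-by-female interaction in a logistic model with day included. Note especially any line that ranks donor females first. Correct for the number of lines, because a large panel will produce some extreme scores by chance.

6. Retest candidates and examine independent lines with overlapping segments. Stock background can affect behavior, so a result belongs to the line until those tests support the region. Leave it unresolved if too few males court to give a clear answer.

Schedule equal numbers of females from the two pure species and begin the screen.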